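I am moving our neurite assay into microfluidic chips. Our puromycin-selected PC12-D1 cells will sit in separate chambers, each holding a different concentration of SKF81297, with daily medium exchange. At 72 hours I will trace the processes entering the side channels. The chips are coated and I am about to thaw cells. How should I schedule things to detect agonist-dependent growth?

Start 10 µM haloperidol at thawing and continue through chip loading. Even selected PC12-D1 cells sprout unprompted, apparently responding to their own dopamine, so ordinary culture would put neurites in your control channels too.

The day after loading, flush out the antagonist thoroughly. Supply every chamber with 10 µM reserpine from then on to empty dopamine stores, since flushing alone lets sprouting restart. Report length per cell above the reserpine-plus-vehicle chambers.

Support comes from a single line, so use a spare chip to check flushing, cell health and agonist responsiveness.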